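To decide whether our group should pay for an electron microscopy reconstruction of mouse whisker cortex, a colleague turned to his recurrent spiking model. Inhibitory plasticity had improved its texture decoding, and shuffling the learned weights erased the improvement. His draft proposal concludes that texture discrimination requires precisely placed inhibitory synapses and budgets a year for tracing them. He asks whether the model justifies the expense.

It does not yet, because shuffling can destabilize a network by depriving strongly driven neurons of inhibition. Before committing money, he should draw untrained weights from the initial distribution and multiply inhibition by the factor by which training changed the effective inhibition/excitation ratio. With plasticity disabled and inputs unchanged, he should verify comparable firing statistics, retrain the readout and test on held-out trials. Such a network can regain nearly all the improvement. If it does, even for difficult textures, the decoding gain gives no reason to trace individual synapses.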